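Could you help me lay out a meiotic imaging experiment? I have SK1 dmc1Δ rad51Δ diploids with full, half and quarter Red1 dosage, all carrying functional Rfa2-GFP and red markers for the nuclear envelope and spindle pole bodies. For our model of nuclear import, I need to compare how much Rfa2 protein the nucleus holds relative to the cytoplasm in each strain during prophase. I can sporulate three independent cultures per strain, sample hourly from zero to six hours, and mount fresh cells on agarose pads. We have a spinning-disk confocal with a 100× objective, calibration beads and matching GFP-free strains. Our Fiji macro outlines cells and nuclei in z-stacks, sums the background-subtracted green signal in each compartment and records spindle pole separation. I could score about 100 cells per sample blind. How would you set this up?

Lowering Red1 is likely to change both the appearance of these nuclei and how long they stay in prophase. Without Dmc1 and Rad51, resected breaks accumulate RPA, so the full-dosage strain should develop bright foci, while reduced dosage may give fewer breaks and a more diffuse signal. That would distort a measurement based on peak brightness or thresholded spots. Your macro sums the whole compartment, and the envelope marker provides an independent boundary, so Rfa2 should count about equally whether clustered or dispersed, provided the camera does not saturate.

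Reduced Red1 may also weaken the arrest, leaving the strains at different stages at the same hour. Spindle pole separation lets you exclude cells that have left prophase, and hourly sampling will show whether late samples represent a shrinking subset. Autofluorescence could matter when the cytoplasm is dim, especially as it changes during starvation, but your matching GFP-free strains cover that. Fresh mounts avoid cumulative bleaching.

Binding to single-stranded DNA could retain more Rfa2 in one strain without any change in its import rate constant. That is still a real difference in how much the nucleus holds, which is what you asked to measure. It enters your model as total nuclear protein, bound plus free.

I would run the design you describe, with all three strains side by side on each of three days and the GFP-free strains sampled at the same hours. Fix the exposure using late full-dosage cells, which will probably have the brightest foci, keeping them well below saturation. Collect whole-cell stacks, outline nuclei in red, and score 100 cells per sample blind. For cells with unseparated poles, divide summed nuclear signal by summed cytoplasmic signal, then compare the time courses of culture medians, treating the three cultures as your replicates.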